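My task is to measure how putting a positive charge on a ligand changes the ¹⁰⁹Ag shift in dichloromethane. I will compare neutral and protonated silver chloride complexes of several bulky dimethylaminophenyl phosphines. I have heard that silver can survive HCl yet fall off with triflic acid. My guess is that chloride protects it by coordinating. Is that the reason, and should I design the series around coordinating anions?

The effect is real for at least one ortho-dimethylaminophenyl phosphine complex. Cold HCl protonates its nitrogen and retains silver, while cold triflic acid protonates its phosphorus and releases silver. A triflic acid sample could leave me with no bound silver to measure.

My explanation is the likely one, since the product's shifts better match an ammonium zwitterion with two chlorides on silver. It hasn't been demonstrated, though. HCl might succeed mostly through being weaker and bringing water or dioxane along. I therefore can't pick other acids by how well their anions coordinate, and I have no assurance about HBF₄ either.

For each ligand, I'll first measure the neutral complex cold. Then I'll cool 10 mg in CD₂Cl₂ with dry ice/ethanol and add 1 equiv of 4 M HCl in dioxane, expecting that some may stay unconverted. I'll collect ¹H and ³¹P spectra at −70 °C, decoupling protons for the latter so that I don't mistake P–H coupling for silver coupling. If the new signal has no structure, I'll try −60 °C and then −50 °C. Reports of slow decomposition above that make it my ceiling.

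An N–H peak with a new silver-split phosphorus signal keeps a ligand in the series. A phosphorus singlet with a roughly 500 Hz proton doublet rules this preparation out for it.

For those that pass, I'll confirm N–H by ¹H–¹⁵N HSQC. On the triple-resonance probe, I'll watch ³¹P while stepping ¹⁰⁹Ag decoupling through 650, 800, 900 and 1000 ppm against aqueous AgNO₃, looking for the strongest change in the ¹⁰⁹Ag half of the signal. The known complex moves from about 650 to about 900 ppm, but mine may need a wider search.

These measurements won't tell me how many chlorides are bound, so any difference could reflect coordination as well as charge. I'll use cold HCl throughout, compare at matched temperatures, and report the result as the shift change on adding HCl.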